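An electrophysiologist would naturally assume that a mutation abolishing a drug's effect marks its binding site. But external mutations that stop amiloride from shifting desensitization in the channel ASIC3 need not lie at a binding site. They may simply disrupt gating.

In plant immunity, deleting a fungal protein's long predicted secretion signal can erase recognition by a receptor, possibly because residues needed for stability or recognition go too. Both edits can do more than their designers intend, making a lost response misleading.

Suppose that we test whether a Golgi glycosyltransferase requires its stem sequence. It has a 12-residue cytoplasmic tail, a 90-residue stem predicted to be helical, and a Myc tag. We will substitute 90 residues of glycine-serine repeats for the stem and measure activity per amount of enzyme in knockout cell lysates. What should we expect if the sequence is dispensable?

This edit also carries a second change, whose cost would be charged to the first.

| Case | Meant to remove | May also disturb |
|---|---|---|
| Channel | Drug binding | Gating |
| Fungal protein | Secretion | Stability or recognition |
| Enzyme | Stem sequence | Spacing from the membrane |

Ninety helical residues span about 135 Å, whereas the linker can stretch to 315 Å. Activity may well drop even with a dispensable sequence, falsely suggesting a requirement.

A count-matched linker is thus not length-matched. Both excessive and minimal lengths can impair activity, probably through misfolding, while roughly half the count can preserve it. That figure rests on one enzyme and does not follow from the analogies. Order linkers of about 5, 50 and 90 residues, test them alongside wild type, and let the most active one decide whether the native sequence can be spared.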